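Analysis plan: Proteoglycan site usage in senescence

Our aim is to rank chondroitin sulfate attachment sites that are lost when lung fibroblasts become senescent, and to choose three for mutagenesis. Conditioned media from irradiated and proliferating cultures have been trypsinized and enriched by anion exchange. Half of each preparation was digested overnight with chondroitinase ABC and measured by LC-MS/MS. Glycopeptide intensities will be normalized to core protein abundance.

Before ranking sites, we will exclude incomplete trimming. Co-enriched nucleic acids can inhibit chondroitinase and leave predominantly octasaccharides, so counting only hexasaccharides could create false losses.

We will search serine additions of 993.2809 + 379.1115n + 79.9568s Da, allowing zero to four extra disaccharides (n) and s sulfates. The remaining halves will receive benzonase in magnesium-containing buffer for two hours at 37 °C, followed by heat inactivation, ultrafiltration and finally chondroitinase. Comparing halves will measure the inhibition, whose extent in fibroblasts is uncertain. Only losses that persist after nuclease treatment will qualify for mutagenesis.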